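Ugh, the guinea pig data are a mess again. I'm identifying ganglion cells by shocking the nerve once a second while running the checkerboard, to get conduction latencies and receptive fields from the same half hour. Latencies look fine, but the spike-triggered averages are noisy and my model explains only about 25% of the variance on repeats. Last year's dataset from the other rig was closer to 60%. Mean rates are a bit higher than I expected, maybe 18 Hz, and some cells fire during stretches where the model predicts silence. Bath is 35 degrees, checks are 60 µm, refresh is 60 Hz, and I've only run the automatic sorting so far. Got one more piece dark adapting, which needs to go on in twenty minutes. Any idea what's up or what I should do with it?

On this piece, run the checkerboard and repeats with the stimulator off, then give 100 shocks at the end for latencies. Sort both blocks together, with artifacts blanked. Afterward, check these in the existing data:

1. Merged units are my best bet, since the sorting is unchecked. Look for refractory violations above about 1% or double receptive fields, then split or reject those clusters.
2. Shocks may be adding artifacts or altering firing. They can add spikes unrelated to the checkerboard for tens of milliseconds, possibly by raising excitability, then suppress firing for hundreds. Plot model residuals against time since the shock across the whole second, cut the affected window, and refit.
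3. Dropped frames could be smearing the averages. Check the photodiode record and realign.

If clean units still respond unreliably without shocks, suspect the tissue, and check oxygenation, flow and light level against the other rig.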